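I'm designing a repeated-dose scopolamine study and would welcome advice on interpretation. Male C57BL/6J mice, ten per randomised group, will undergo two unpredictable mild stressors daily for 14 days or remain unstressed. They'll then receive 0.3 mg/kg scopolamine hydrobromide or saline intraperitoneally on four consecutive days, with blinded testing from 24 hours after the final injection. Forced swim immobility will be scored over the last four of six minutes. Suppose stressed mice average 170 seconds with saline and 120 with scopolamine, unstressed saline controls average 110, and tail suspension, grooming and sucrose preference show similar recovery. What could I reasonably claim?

The main alternative to consider is that scopolamine can increase general activity, which would reduce immobility without any antidepressant-like effect. Here it would need to remove 50 seconds of immobility from a 240-second window at least a day after the last dose. Scopolamine is cleared quickly in mice, and stimulation at 0.3 mg/kg should last a few hours at most, with little accumulation over four daily injections. A lasting activity change is conceivable, but it would not readily restore sucrose preference, which is a choice between two bottles, along with grooming. Your unstressed scopolamine group and a short open-field test would help document this, but hyperactivity is an unlikely explanation for the whole pattern.

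Antimuscarinic dry mouth could alter drinking, but it should also have passed by the time of testing, and would be expected to affect total intake more than preference. Impaired memory matters in swim protocols that rely on a previous exposure, whereas your single six-minute test does not depend on remembering one.

You could reasonably claim that four daily doses of scopolamine produced an antidepressant-like effect in stressed male C57BL/6J mice, detectable at least 24 hours after the final injection. Swim immobility fell by 50 seconds against a stress-associated increase of 60, or roughly 80% recovery, with agreement across measures of stress coping, self-care and reward. Assuming the uncertainty around those means supports it, I would describe that as largely reversing the stress-induced changes. Whether the effect is specific to stressed animals depends on the comparison with the unstressed scopolamine group. The study would not establish the mechanism, persistence beyond your testing period, or an advantage of repeated over single dosing.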